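Something labelled "off" may still be doing enough to spoil a baseline. Today's reading gave me two reasons to take that seriously.

A mouse gene trap, an insertion meant to shut a gene down, can disrupt one retinal cell type and spare another, although true deletion affects both. Some function probably survives, making a shared requirement look selective.

In worms, a promoter deletion upsets behaviour yet leaves a phase of a neuron's calcium response that complete gene loss removes. Nobody knows why, and leftover expression is just one candidate. In both, a convenient substitute for absence gives the wrong answer.

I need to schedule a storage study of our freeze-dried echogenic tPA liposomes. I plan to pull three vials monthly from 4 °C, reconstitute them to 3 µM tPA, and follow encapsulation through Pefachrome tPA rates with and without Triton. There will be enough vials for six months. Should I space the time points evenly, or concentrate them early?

Either schedule uses the intact liposome as my substitute for having no enclosed enzyme in the well. If that enzyme contributes anyway, encapsulation could read near zero from the outset, and I'd have no decline to follow. Unlike the geneticists, I can't order a null, but I can silence the outside pool and see what remains.

Enclosed tPA in these preparations can cleave small peptides while PAI-1 is kept away. Other labs' experience is mixed, so I'll check on day zero. Each vial gets four tubes: buffer (A), a fourfold molar excess of active PAI-1 (B), 0.5% Triton (C), and Triton then PAI-1 (D), with five minutes per addition. Activity in B that vanishes in D is the signal I want, and I'll track 100 × B/A. If C clearly exceeds A after correction for Triton's effect on free tPA, I'll use 100 × [1 − (A − B)/C] with the corrected C. I'll repeat this after a week, and sample early if protection is already falling.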